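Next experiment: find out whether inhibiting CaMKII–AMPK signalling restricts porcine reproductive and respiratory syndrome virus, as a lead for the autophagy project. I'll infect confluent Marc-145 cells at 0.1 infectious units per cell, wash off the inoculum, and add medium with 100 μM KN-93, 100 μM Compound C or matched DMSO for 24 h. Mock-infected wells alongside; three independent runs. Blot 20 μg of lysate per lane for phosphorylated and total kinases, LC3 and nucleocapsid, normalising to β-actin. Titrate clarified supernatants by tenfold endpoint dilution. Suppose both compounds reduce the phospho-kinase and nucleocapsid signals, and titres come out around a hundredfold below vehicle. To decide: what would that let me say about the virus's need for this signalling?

It would let me say very little. At these doses, the result would not show that the virus needs CaMKII–AMPK signalling, because poisoned cells would give the same pattern.

Both compounds are usually used at roughly 1–20 μM. At 100 μM for 24 h, substantial injury and detachment are likely, and neither is selective: Compound C inhibits many other kinases, and KN-93 also affects calmodulin and ion channels. Starting at 0.1 infectious units per cell, yield depends on healthy cells supporting replication and spread, so a damaged monolayer could easily cost two logs.

My controls would not separate these explanations. DMSO covers only the solvent. Loading equal protein and normalising to actin hides cell loss, while sick survivors can have less phospho-kinase and make less nucleocapsid. Supernatant titres have no correction for viable cell number, and I have planned no viability measurement on the mock wells. Agreement between the compounds adds little when both may be toxic.

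I'll first run each from about 1 to 100 μM on uninfected, equally confluent cells for 24 h, measuring viable cell counts and LDH release. Then I'll repeat the infection only at doses that keep viability above roughly 90% while still suppressing pathway phosphorylation, with KN-92 as the inactive control for KN-93. If titres still fall, and knockdown of CaMKII or AMPKα agrees in healthy cells, I can say that this signalling supports replication.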